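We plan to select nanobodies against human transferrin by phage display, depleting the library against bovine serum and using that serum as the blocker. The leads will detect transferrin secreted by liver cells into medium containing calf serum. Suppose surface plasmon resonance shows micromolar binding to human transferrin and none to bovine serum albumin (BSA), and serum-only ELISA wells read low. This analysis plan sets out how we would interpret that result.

We will record it as target binding with selectivity unresolved. Both blocker and medium contain bovine transferrin, and BSA cannot stand in for that relative. Lysozyme binders on an oligomer-prone scaffold can bind immobilised, calcium-depleted α-lactalbumin, their target's relative in milk, about as tightly as lysozyme despite milk depletion. For our nanobodies, this is a risk to be measured regardless of ELISA background.

The primary analysis will compare each lead's dissociation constants for human and purified bovine transferrin, with the latter's iron loading matched to the medium. We will flow 0.078–10 µM nanobody over both proteins and BSA, immobilised separately. An unselected nanobody with the same framework, at up to 10 µM, will check for inherited binding.

Because secretion estimates depend on selectivity, we will also run competition ELISAs on target-coated wells with transferrin-free blocker. Subsaturating nanobody will be pre-incubated with buffer, target, BSA or native bovine transferrin titrated to about 100 µM. Inhibition by bovine transferrin but not BSA will confirm cross-reactivity. We will advance only leads inhibited by target and unaffected by bovine transferrin at its concentration in our medium.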